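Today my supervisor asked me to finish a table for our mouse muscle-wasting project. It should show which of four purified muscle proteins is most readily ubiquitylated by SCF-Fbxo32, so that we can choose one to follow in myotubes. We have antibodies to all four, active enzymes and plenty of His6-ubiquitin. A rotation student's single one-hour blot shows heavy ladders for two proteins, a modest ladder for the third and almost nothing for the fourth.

The usual approach would be to give all four the same His6-ubiquitin and trust a positive control, but that assumes the tag costs every substrate equally. It can severely hinder one and leave its neighbor alone. I could get a reproducible table with the best substrate at the bottom.

So my first move is to order untagged ubiquitin. Our substrate antibodies make a tag unnecessary anyway.

When it arrives, I will revisit the nearly blank lane. That protein and one with a heavy ladder each get old and new ubiquitin at the same concentration, in otherwise identical mixtures with one E2. A Flag-ubiquitin pair will help show whether any interference is peculiar to His6. Recovery of the weak protein alone would expose bias in the student's blot. A comparable boost for both would implicate our stock or a general tag penalty. No boost would send me to folding, ligase binding, priming modifications and E2 choice.

The table itself needs four steps.

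1. I will mix 75 µM untagged ubiquitin with 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF-Fbxo32, 5 mM Mg-ATP and 0.2 µM of one muscle protein, also preparing tubes without ligase.
2. I will sample the 30°C reactions into SDS buffer at 0, 2, 5, 15, 45 and 90 minutes.
3. I will do this once with Cdc34 and once with UbcH5b, raising the latter to 1 µM and the ligase to 150 nM if needed.
4. I will read the remaining unmodified protein, U, from unsaturated exposures and rank the initial ligase-dependent rise in 1 − U(t)/U(0). Ladders seen with four antibodies share no common scale.

The tag effect rests on scant, qualitative evidence, so the order might stay put. Whichever protein wins, the myotube work will still have to show that Fbxo32 regulates it.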